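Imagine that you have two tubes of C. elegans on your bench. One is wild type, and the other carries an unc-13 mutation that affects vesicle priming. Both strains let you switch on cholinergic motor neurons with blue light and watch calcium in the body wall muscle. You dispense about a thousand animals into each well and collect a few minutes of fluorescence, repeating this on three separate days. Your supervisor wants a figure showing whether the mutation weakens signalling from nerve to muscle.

Build that figure around how quickly the signal fades during two minutes of continuous stimulation. Take away the resting fluorescence and the offset from the blue lamp, and divide each trace by its own highest value. Now subtract the wild-type curve from the mutant curve. You are looking for a dip below zero after about 20 to 25 seconds.

Why not just draw two bars for peak height? Because they may well match. Calcium reports the muscle's reaction, and a muscle deprived of input probably turns up its own excitability. A terminal that releases very little can therefore produce an ordinary peak. Keep asking it for transmitter, though, and it falls behind, presumably as usable vesicles run out.

To get a number, average the scaled trace late in the stimulus, starting with 90 to 120 seconds. Treat that index as provisional until fresh controls confirm it. And remember that these patterns come from few alleles. Early fading supports a transmission defect, but it cannot tell you which step of the vesicle cycle failed.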